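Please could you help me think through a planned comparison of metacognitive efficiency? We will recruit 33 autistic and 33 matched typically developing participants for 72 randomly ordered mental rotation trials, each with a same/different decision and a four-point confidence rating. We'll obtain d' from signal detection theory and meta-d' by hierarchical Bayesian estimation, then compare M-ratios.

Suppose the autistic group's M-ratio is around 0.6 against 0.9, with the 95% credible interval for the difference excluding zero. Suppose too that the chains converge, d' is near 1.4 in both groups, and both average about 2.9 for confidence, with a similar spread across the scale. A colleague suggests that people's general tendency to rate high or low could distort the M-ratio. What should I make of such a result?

The natural reading is that the autistic group has lower metacognitive efficiency on this task. With d' near 1.4 in both groups, M-ratios of 0.6 and 0.9 correspond to meta-d' values of about 0.84 and 1.26. The groups judge the shapes equally well, but the autistic participants' confidence distinguishes their correct answers from their errors less well.

Your colleague's point has some basis. The model fits confidence criteria separately from meta-d', which is meant to remove rating habits, but the separation is imperfect. Estimates can shift with overall confidence, and they become unstable when people crowd their answers at one end of the scale.

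For that to create your difference, however, the groups would have to use the scale differently, and substantially so to account for a gap of 0.3. Yours both average about 2.9, with a similar spread. Any distortion from rating high or low should therefore affect them about equally. Individual habits may add noise, but they give no reason for one group to fall below the other.

Report the group M-ratios and the credible interval for their difference, alongside the matched d' values and confidence distributions. With 72 trials per person, the hierarchical group estimates are more trustworthy than individual ones, and the interval will show how precisely you know the size of the gap. The result would stand as evidence of lower metacognitive efficiency for mental rotation in your autistic group.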